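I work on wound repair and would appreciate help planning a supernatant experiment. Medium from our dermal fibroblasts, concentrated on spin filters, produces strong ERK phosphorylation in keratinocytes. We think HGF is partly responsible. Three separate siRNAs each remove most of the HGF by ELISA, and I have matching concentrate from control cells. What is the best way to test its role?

Start with a dose curve of the control concentrate. If it drives ERK to its limit, the HGF left after silencing, together with other growth factors, could do the same, and a direct comparison would wrongly dismiss HGF.

Test it as it stands and at 1:5, 1:20, 1:50 and 1:100 in serum-free medium, adding weaker doses until phosphorylation declines. I cannot predict the right dilution for your cells. Take one slightly below the plateau that remains well above unstimulated cells, or use the stock if it is already submaximal.

Hold that dilution constant for control and all three knockdowns across fresh preparations. Exchange the starvation medium completely for the warmed mixtures and lyse at 5 minutes. Look for a partial decrease, since keratinocyte ERK has several activators.

Then see whether recombinant HGF, topped up to the level in diluted control, restores the signal. Compare an HGF neutralising antibody and a MET inhibitor as well. Publish the dilution beside the full-strength result, and claim a contribution at that dose without assuming that wounds require it.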